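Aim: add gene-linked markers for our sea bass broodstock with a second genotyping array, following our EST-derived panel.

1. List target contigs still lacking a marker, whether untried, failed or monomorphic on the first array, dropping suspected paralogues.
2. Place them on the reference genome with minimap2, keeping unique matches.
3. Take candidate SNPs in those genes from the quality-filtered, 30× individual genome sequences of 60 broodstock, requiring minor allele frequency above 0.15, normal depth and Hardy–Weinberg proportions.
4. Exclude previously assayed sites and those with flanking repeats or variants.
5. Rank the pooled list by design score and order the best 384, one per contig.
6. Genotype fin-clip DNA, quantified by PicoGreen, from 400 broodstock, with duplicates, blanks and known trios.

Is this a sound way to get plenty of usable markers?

Returning to contigs that failed once raises the possibility of filling the second array with intrinsically difficult loci. A design score alone would not recognise them, so the question is whether the original causes of failure survive your filters.

EST-derived assays commonly fail because a primer or probe crosses an unseen intron, because the flanks carry unknown variants, or because paralogues are read together. Your new candidates come from genomic sequence, so their flanks represent the DNA actually being assayed. Flanking variants and repeats are excluded, while unique placement, normal depth and Hardy–Weinberg proportions together should remove most collapsed duplicates. Previously assayed sites are also dropped, so little reason remains for a new assay to inherit its contig's earlier failure.

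Monomorphic results usually reflect sequencing errors, RNA editing or alleles that were rare in the tested fish. They say little about other sites in the same gene. Individual genomes at 30× give reliable genotypes, and a frequency above 0.15 among 60 fish means at least 19 observed copies of the minor allele. Those SNPs should segregate in your 400 broodstock, even allowing for relatedness. Family structure might make the Hardy–Weinberg filter discard some good sites, but that costs candidates without admitting bad ones.

Pooling and ranking by design score is therefore reasonable, because every candidate has already passed the same evidence of being real and polymorphic. Taking one per contig limits redundancy, although occasional contigs may belong to the same gene. Whether 384 contigs qualify will be evident before you order. Favouring common alleles would bias diversity estimates, but suits your aim of obtaining informative markers. Quantified fin-clip DNA is appropriate, and duplicates and trios will help reveal poor clustering and null alleles.

I am fairly confident that this will give plenty of usable markers. The remaining risk is the ordinary loss of a minority of assays, with no strong reason to expect much worse from the revisited contigs. Go ahead as planned.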